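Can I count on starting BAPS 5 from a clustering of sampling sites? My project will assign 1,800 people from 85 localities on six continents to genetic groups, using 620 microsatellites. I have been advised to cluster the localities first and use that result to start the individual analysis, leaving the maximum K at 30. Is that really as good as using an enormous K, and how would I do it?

Yes. In large, worldwide human microsatellite data, starting from the best site partition at K = 30 reaches the same solution as a default search with a very high ceiling, and it scores above the site partition itself. A default start at a modest K can leave you with only about half the clusters, even though the count sits comfortably under the limit.

Here is the procedure.

1. Settle on one set of individuals and loci and one model, and keep the default uniform prior. Changing these between analyses would spoil the comparison.

2. Cluster the 85 localities as intact groups. Make ten runs at K = 30.

3. Save the partition with the highest log marginal likelihood (logML), meaning the least negative value, and write that value down. Because this partition also assigns every person to a cluster, its score is directly comparable with those from clustering individuals.

4. Supply it as the starting partition and cluster individuals at K = 30. Don't skip this stage, since some people may fit better in a different cluster from the rest of their locality.

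5. If your implementation has no way to supply a start, use the default search with K in the high hundreds. Be prepared to exceed 900, which is half your sample. This also lifts the score above the site value. Follow logML as you go, because the cluster count rises before the score catches up.

6. Compare your best individual-level score with the saved value. A lower score, from a ceiling that had room for the site solution, shows that the search missed the optimum.

Passing this comparison does not prove that no better partition exists, but either route recovers structure that the usual search misses. Take the advice, and report your highest-scoring individual partition once it equals or exceeds the locality score.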